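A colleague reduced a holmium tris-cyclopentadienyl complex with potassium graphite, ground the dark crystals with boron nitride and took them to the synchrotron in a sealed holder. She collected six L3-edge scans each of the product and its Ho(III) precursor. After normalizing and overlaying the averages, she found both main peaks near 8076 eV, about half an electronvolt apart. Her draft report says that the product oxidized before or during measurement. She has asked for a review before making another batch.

The usual approach is to read oxidation state from the position of the white line, the main peak, but that makes intact Ho(II) look oxidized. The familiar 7–8 eV drop comes from adding a 4f electron. Here the electron enters a diffuse 5d orbital and lowers the peak by only 0.2–1 eV, so her conclusion does not follow.

The better evidence is a faint rising-edge shoulder that the precursor has and the reduced complex lacks. She can look for it in her existing scans, and complete the test as follows.

1. Measure the product, precursor and a 1:1 mixture with identical settings and a simultaneous calibration foil. Use an unfocused beam, vacuum and 100 K or below, since a focused beam at room temperature can cause oxidation within seconds.
2. Compute d²μ/dE² for every normalized spectrum with the same grid and smoothing. Use the lightest smoothing that makes the precursor's shoulder reproducible between scans.
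3. Find the precursor's extra minimum 2–3 eV below its white-line maximum, separate from the white line's own minimum. Expect it near 8073 eV, but use the measured position.
4. Make the deciding comparison at that energy. The product is predominantly divalent if it lacks the minimum while the precursor shows it and the mixture shows it weakened, all at comparable noise. A weakened minimum in the product indicates Ho(III) contamination. Compare early and late scans for ingrowth.
5. Confirm that the product's maximum, where dμ/dE = 0, lies about 0.5 eV below the precursor's. Expose it to air and remeasure. The peak should move to the trivalent position. Check for the shoulder too, although decomposition products may lack it.

This check is qualitative and has no established detection limit, so she should measure a mixture series before quoting purity.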